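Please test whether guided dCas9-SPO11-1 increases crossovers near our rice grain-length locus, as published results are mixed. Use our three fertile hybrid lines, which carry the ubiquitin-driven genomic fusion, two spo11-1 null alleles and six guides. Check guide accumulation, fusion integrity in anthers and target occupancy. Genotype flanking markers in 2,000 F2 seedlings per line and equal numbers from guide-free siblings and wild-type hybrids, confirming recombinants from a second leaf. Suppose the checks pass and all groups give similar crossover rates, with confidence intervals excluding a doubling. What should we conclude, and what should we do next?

My first suspicion would be a dead fusion, but rice without functional SPO11-1 is essentially sterile. These plants carry two null alleles and set seed, so the fusion almost certainly supports meiotic breaks, and there is no native SPO11-1 to compete with it. The guide and occupancy checks argue against failed delivery, though anthers contain much somatic tissue and binding does not prove cutting. Three lines make an unlucky insertion unlikely, and second leaves guard against false recombinants.

What, then, would excluding a doubling mean? Two thousand seedlings represent 4,000 gametes. At a rough rice average of 4 cM per megabase, a 100 kb interval yields about 16 recombinants and a 500 kb interval about 80. I need a few dozen events per group to exclude a doubling comfortably, so my interval must be fairly wide or already quite active.

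The guides may influence much less DNA than that. If they cover 5 kb of average activity, that patch normally contributes about one recombinant per line. A tenfold increase would add around seven, which disappears against a background of 80 with a sampling error of nine. I therefore risk calling targeting ineffective when it works very locally. I cannot tell how likely that is without knowing where the exchanges fell. It is also quite possible that extra breaks form but are repaired without crossing over, as roughly nine in ten normally are, or that the tethered protein lacks the partners to cut there.

I would conclude that these guides do not double crossovers across this marker interval, leaving local stimulation and break formation unresolved. Next I would type the recombinant DNA already collected from all groups with a few internal markers, including a pair closely bracketing the guide sites. An excess there across the three lines, relative to guide-free siblings, would support a real but small gain in useful recombinants. Without one, I would stop pursuing this construct at this locus and use the recombinants in hand for breeding.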